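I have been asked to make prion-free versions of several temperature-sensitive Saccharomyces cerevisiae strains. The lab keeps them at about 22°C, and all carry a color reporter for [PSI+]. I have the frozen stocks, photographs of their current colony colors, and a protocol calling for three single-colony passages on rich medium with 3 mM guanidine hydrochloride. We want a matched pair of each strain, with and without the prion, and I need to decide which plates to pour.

I shouldn't pour everything at 3 mM. That dose is nearly harmless at 30°C, but around 22°C it can slow or stop even wild-type colonies. A test streak could mislead me, since diluted cells suffer more.

First I'll ask how warm these strains can safely grow. If 30°C is out, I'll set an incubator to the warmest suitable temperature. The evidence is only qualitative and gives no safe cutoff, so I need my own pilot there.

I'll spot serial dilutions of each strain and wild type on 0, 0.5, 1, 2 and 3 mM, with wild type on the same batch at 30°C to check the plates. I'll photograph at matched times and keep incubating to catch late colonies.

Then I'll take the highest dose that reliably gives isolated colonies and check that it cures, by passaging single colonies and scoring color on drug-free medium beside untreated controls. Only time spent dividing counts toward curing. If no dose allows both growth and curing, I'll transiently express dominant-negative Hsp104 instead.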